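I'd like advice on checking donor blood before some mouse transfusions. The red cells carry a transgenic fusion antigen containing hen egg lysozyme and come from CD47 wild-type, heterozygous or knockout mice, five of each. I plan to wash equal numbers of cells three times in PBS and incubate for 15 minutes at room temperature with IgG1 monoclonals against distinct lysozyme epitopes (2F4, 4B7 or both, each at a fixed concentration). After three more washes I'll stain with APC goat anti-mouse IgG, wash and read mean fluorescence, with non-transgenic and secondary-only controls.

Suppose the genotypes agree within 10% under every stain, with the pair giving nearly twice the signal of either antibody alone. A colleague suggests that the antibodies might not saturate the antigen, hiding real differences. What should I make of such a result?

The obvious reading is that red cells of all three CD47 genotypes carry about the same amount of antigen, and that the two antibodies can bind it together with little competition.

Your colleague's concern would undo this only under a particular condition. Falling short of saturation is not enough, because at a fixed free antibody concentration and incubation time, roughly the same fraction of sites is occupied in every sample. Cells with half the antigen still give about half the signal. To hide a difference, the cells would have to use up most of the antibody, so that every tube bound the same total amount.

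That is unlikely under ordinary staining conditions. As a rough illustration, 0.5 µg of IgG is two trillion molecules, while a million cells with a generous 100,000 copies each offer twenty times fewer sites. You would need a very dense suspension or very dilute antibody to exhaust the supply, and you can compare your own amounts with these. The doubling with the pair does not itself prove saturation, but it does show that the secondary antibody and detector have room to report more binding than either single stain produces.

With normal antibody excess, equal cell numbers, five mice per genotype and agreement at two epitopes, the straightforward reading holds. Surface antigen levels are comparable to within about 10%, and you can treat the donor cells as antigen-matched for your transfusions.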